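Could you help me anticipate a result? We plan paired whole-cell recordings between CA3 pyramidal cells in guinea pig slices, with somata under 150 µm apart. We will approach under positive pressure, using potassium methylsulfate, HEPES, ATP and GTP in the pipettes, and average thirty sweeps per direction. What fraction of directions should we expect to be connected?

Notice that every cell you test will first be bathed in fluid from your instrument. Whatever accompanies a probe into living tissue can change the process being measured, without visible damage. Plant biologists meet this when a dye makes mitochondria look longer than genetically encoded markers do, for uncertain reasons. Their controls agree because all of them are stained.

Your counterpart of the dye is the solution escaping from the tip. If it weakens nearby synapses, you will score connected cells as unconnected and call the network sparse.

I can't give you a guinea pig figure. In rat CA3, though, clean recordings can yield 1% or less, while nucleotide-free pipettes or voltage imaging find 4–5%. Spilled ATP and GTP are possibly responsible, but the evidence is thin and the effect may not be universal.

Before attributing a low count to the species or to slicing, interleave your solution with one lacking both nucleotides, in separate slices matched for age, temperature and cell spacing. Distinguishing 1% from 4% takes about 500 directions per solution. Limit pressure and repeated approaches, and watch for rundown without nucleotides.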